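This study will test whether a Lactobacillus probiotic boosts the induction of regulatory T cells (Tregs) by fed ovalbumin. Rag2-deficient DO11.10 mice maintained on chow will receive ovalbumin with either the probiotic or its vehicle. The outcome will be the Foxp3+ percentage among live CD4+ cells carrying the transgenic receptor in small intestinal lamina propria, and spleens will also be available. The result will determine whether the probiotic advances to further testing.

**Groups.** Two arms without ovalbumin will be added, one receiving vehicle and one probiotic, with all four on the same chow. Without any antigen dosing, this strain can exceed wild-type mice in the Foxp3+ share of gut CD4+ T cells, although its thymus has no Tregs and its spleen very few. Gut Tregs in fed animals therefore cannot all be credited to ovalbumin. Comparing only the fed arms would also confuse stronger induction with any probiotic effect on the background.

**Colony check.** Because findings vary among laboratories, we will first compare lamina propria with spleen in our own untreated mice. A clear intestinal excess will be recorded as background. Splenic values will not serve as the gut baseline.

**Estimation.** Using mean lamina propria percentages, we will calculate two differences:

- Induction without probiotic equals ovalbumin plus vehicle, minus vehicle alone.
- Induction with probiotic equals ovalbumin plus probiotic, minus probiotic alone.

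The boost is the second difference minus the first, estimated as the interaction in a two-factor model that accounts for cage. The decision to advance the probiotic will rest on that interaction and its confidence interval.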